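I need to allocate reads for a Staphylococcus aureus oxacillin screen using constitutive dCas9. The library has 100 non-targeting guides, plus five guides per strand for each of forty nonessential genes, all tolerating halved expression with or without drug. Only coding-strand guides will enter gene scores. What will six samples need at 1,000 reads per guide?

I'm ignoring some perturbations because they're feeble, and leftover activity can matter wherever a little goes a long way. A vitamin B12 uptake plasmid can help bacteria lacking the polymerase meant to transcribe it, possibly through background transcription from many copies. Likewise, template-strand guides repress ribosomal genes enough to reveal drug tolerance after the strong guides have dropped out, and so merit separate scoring.

That takes a dosage-sensitive target, though. My forty tolerate modest reductions, so their weak guides should be nearly neutral, and their strong guides should remain countable. I'll keep the scoring as planned. All 500 guides consume reads, so I'll request three million usable reads across the six samples.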